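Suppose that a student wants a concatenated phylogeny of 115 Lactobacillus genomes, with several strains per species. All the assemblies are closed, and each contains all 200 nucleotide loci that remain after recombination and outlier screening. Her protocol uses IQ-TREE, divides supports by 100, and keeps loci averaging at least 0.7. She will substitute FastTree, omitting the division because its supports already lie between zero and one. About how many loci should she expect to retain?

Missing data often weaken gene trees, but here every genome supplies every locus. The more consequential detail is that the measuring procedure changes while the decision threshold stays put. Rescaling makes the ends of two scales coincide, but it need not align the values in between. If one procedure reads consistently higher, items cross the threshold without being any better.

For closely related bacteria, the higher reading comes from FastTree. Its SH-like supports considerably exceed IQ-TREE's SH-aLRT supports, probably because its fixed model fits less well and exaggerates confidence. The size of the gap rests on limited evidence, but she should anticipate keeping 180 loci or more, where the original protocol would keep around 100. She might easily take this as a sign of excellent data.

Carrying 0.7 over to FastTree thus removes most of the filter's effect. Her best course is to keep IQ-TREE and save time with its fast search, `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, counting zero-support branches in each mean. If FastTree is unavoidable, she should run `FastTree -nt -gtr -gamma` in double precision, score about 50 representative loci with both programs, and find the FastTree cutoff that best matches IQ-TREE's decisions. It should lie above 0.7. This calibration is untested, so she must verify it on other loci, and return to IQ-TREE if the programs rank them very differently.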